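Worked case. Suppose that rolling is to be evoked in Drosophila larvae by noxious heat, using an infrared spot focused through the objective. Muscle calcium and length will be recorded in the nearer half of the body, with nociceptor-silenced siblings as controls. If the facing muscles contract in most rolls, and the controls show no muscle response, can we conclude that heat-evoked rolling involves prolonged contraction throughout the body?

Direct heating of the muscle is the natural worry, but it would affect the silenced controls too.

Notice instead that the region observed is also the region provoked. When a response has a direction, the stimulated side is a poor sample of the whole, because the other side may be doing the opposite.

Larvae roll toward nociceptive input. When their nociceptors are activated by light through the objective, roughly 80% of rolls display contraction, probably owing to stronger input on that side. A heat spot may well act similarly, though its ratio is unknown. An ordinary travelling wave, with its relaxing half hidden, would then be mistaken for a body-wide spasm.

The conclusion must wait, because the trigger may be choosing the phase on display. Count contracting and relaxing views before exclusions. Then move the heat to the far side, which should favour relaxation if stimulus position is responsible, although this reversal is untested. For a reference set containing both views, activate the downstream Goro command neurons, and compare like phase with like.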